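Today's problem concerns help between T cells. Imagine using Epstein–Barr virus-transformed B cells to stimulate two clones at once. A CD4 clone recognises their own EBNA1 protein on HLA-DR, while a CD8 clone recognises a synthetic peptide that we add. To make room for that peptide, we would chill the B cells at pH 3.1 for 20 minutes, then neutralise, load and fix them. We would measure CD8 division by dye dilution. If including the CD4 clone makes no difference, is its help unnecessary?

Load your peptide onto untreated B cells before you draw that conclusion. In this type of transformed B cell, 20 minutes on ice at pH 3.1 erases T cell-detectable epitopes from MHC class II along with those on class I. Your added peptide supplies the CD8 clone's target, but nothing replaces the helper's. Living cells would present again in culture, whereas fixed cells cannot. You would be testing helpers that had nothing to recognise.

So divide the B cells into untreated and acid-treated portions, and load and fix both. Test each with the CD4 clone alone, using antigen-negative cells for background. Then compare CD8 division with and without helpers on targets that do stimulate them. If you need the acid, reculture the cells until CD4 recognition returns before loading and fixing.

Yes, at the back? "Does anybody know why the class II signal goes?"

The explanation is still open. Acid could release the peptide, or upset the complexes or other surface molecules that T cells require. Both would spoil this experiment, so we will test help on the untreated targets.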